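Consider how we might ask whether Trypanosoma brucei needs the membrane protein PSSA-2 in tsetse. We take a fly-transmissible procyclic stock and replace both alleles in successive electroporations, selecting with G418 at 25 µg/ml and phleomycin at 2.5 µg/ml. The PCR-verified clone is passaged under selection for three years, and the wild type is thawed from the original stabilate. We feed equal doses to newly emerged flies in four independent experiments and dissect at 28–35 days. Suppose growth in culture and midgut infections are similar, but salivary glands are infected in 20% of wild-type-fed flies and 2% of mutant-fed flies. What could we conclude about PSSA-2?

Suppose the gene were declared necessary for salivary gland infection, and restoring it later failed to rescue the mutant. The PCR, growth curves, midgut infections and four fly experiments could all have been sound. The unseen step would be something else separating the two lines that matters only late in the fly.

One candidate is an unrelated mutation acquired during electroporation or cloning. This is possible with a single clone, but two targeted replacements are fairly unlikely to hit a gene needed specifically for maturation, and this is the smaller concern.

The larger difference is that the mutant has spent three years in culture while the wild type was frozen. At roughly one to two divisions a day, that is one to two thousand generations of selection for growth in medium, under drugs, with nothing maintaining the ability to migrate and colonise the glands. Procyclic T. brucei commonly loses that ability during prolonged passage while still establishing midgut infections. Culture history alone could therefore produce a fall from 20% to 2%, with exactly this pattern of normal controls. Repeating the feeds only confirms that these two lines differ.

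The result would show that this cultured clone matures poorly, but the defect could not be assigned to PSSA-2. Loss of transmissibility during passage is at least as credible an explanation. The useful comparison requires an early frozen sample of the knockout, or preferably fresh independent knockouts from the transmissible stabilate, tested promptly beside passage-matched parental cells and an add-back line. A defect in fresh knockouts that is reversed by restoring PSSA-2 would show that the protein promotes gland infection. Rescue of the old clone would also be informative, although failed rescue would be ambiguous. Even then, residual gland infections would indicate a role in efficient maturation rather than an absolute requirement.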